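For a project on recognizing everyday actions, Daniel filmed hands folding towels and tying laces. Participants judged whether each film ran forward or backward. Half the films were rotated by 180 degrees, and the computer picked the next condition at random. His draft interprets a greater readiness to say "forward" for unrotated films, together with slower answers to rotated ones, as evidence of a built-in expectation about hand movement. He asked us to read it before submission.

Patterns like this can arise when two things that make a film look odd vary within the same sequence. Asked about playback, participants may partly answer whether the picture looks the right way up. Abrupt orientation changes may also delay them most on rotated films. Neither process requires a special expectation about hands.

Daniel should run a control in which orientation stays fixed for a whole block and changes only at a break. Half the participants should begin with rotated films and half with unrotated ones. Each block should use the same footage, with forward and backward playback equally frequent and randomly ordered.

The concern rests on limited evidence from faces, and its extension to hands is untested. His best check is to assign people randomly to mixed or blocked sessions of equal length and test the design-by-orientation interaction for criterion and log reaction time.

Meanwhile, he can report any sensitivity difference, which is more likely to hold across designs. The draft should say that the bias and slowing may come from mixing orientations.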